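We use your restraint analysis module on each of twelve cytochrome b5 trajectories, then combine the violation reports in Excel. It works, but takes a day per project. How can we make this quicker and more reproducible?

I'd replace the Excel step with one script that runs the same analysis on all twelve trajectories and writes the combined report. I can't tell which module or version you have, so the first thing to establish is whether it can be called from a command line or Python. If so, loop over the trajectories or submit a job array. If it is interactive only, automate merging its exports first, or calculate the distances with MDAnalysis, cpptraj or gmx disre.

Keep one configuration file per project, listing the trajectories, topology, restraints, equilibration time to discard, frame spacing and violation threshold. Frames every 10 to 100 ps and a 0.5 Å threshold are reasonable starting points. Have each job write a CSV with one row per restraint, containing the run, restraint identifier, upper bound, frame count and mean r⁻⁶. Include satisfied restraints, since reports listing only violations cannot be pooled correctly.

Combine the files with pandas or R, matching on restraint identifier. For NOEs from replicates of the same system, average the r⁻⁶ values weighted by frame count, take the result to the power of −1/6, and only then compare it with the bound. Use r⁻³ and −1/3 instead if each analysis window is no longer than roughly the tumbling time. NOEs are ensemble averages, so averaging each run's violations tends to exaggerate disagreement. The final report should give the pooled violation, the number of runs violating each restraint, and an uncertainty from bootstrapping whole runs. Have it group the largest violations by residue, since a cluster on one residue may be a misassignment. It can still be exported to Excel for colleagues.

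Make the script stop if any atom selection is empty or restraint counts differ. Heme atom names, methyl groups and residue numbering are the likeliest trouble spots for cytochrome b5, so keep those mappings in one shared file.

Before switching, reproduce the individual reports from one finished project, then put the script, configuration and software versions in Git. Expect a day or two of setup, and minutes of hands-on work per project afterward.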